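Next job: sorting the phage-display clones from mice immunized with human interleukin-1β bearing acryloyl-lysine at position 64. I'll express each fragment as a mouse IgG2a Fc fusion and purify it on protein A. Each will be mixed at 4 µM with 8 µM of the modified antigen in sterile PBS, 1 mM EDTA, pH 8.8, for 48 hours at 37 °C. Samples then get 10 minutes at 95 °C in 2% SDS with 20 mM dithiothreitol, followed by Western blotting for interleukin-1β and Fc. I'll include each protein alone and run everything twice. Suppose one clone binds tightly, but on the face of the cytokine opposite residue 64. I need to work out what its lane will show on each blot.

Acryloyl-lysine is a weak electrophile that reacts efficiently only when a nucleophile is held against it. Tight binding will occupy most antibody sites at these concentrations, but here residue 64 faces away, roughly 3 nm from the binding surface.

Random reaction during the long alkaline incubation is the main alternative. A rough rate constant for lysine at pH 8.8 is 10^-5 to 10^-4 per molar per second. With about 0.2 mM antibody lysines and 170,000 seconds available, roughly 0.03 to 0.3% of the antigen would become attached. Substantial conversion requires an effective concentration near 0.1 M or higher, attainable within a binding interface. Occasional contact with the Fc or second arm, at perhaps millimolar effective concentration, still falls far short.

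Thiols react faster, but the antibody's cysteines are largely in disulfides during incubation. Heating with dithiothreitol frees roughly 0.1 mM of them for only ten minutes, against 40 mM competing reagent thiol, while SDS separates the complex. Little joining can occur then, and any disulfide-linked products are reduced.

The lane should therefore resemble the single-protein controls. The interleukin-1β blot will show free cytokine at about 17–19 kDa. The Fc blot will show the reduced fusion chain at about 50–55 kDa, assuming an scFv. Neither should show a substantial adduct near 70–75 kDa, although a long exposure might reveal a trace. The clone will score negative for cross-linking despite binding tightly.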